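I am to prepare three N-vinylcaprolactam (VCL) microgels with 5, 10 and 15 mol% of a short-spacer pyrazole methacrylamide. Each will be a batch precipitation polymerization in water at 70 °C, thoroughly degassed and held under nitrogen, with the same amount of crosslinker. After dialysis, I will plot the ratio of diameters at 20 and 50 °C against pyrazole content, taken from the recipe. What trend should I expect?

Oxygen inhibition is the usual fear in a radical polymerization, but degassing and nitrogen take care of that.

What bothers me is treating what goes into the flask as what goes into the product, when the ingredients compete unequally. If the faster one precipitates without taking the slower one along, purification removes the leftovers and the recipe no longer describes the solid.

My methacrylamide is the faster one, so my horizontal axis will understate the pyrazole content. I would see the response fade and conclude that a modest amount of pyrazole stops poly(VCL) from collapsing, when there might be hardly any poly(VCL) present.

This kind of comonomer can keep VCL out instead of gaining a shell of it, probably because pyrazoles so near the backbone make growing chains too hydrophobic. I should be ready for roughly double the intended content at the lower feeds. At 15 mol%, I may have essentially pure comonomer spheres, perfectly uniform, with a diameter ratio near one.

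I'll therefore plot against measured composition. Proton NMR of each dried product in deuterated chloroform, against weighed benzyl benzoate, will give the comonomer moles, n. For sample mass m in grams and comonomer molar mass M, VCL moles are v = (m − nM)/139.2, neglecting crosslinker, and my axis becomes n/(n + v). To get closer to the intended loadings, I'll repeat the series with VCL and crosslinker given a head start of about three minutes, and measure those products too.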